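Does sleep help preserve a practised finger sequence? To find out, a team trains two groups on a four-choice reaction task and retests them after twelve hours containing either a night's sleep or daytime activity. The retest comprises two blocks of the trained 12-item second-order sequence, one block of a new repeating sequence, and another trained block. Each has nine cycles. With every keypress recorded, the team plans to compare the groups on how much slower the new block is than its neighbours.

Before comparing groups, work out what that score contains. Suppose the switch initially slows someone by D. They begin adjusting within a few cycles, so only a fraction f of D survives in the block average. Switching back also requires adjustment, adding an average delay R to the final block, which supplies half the baseline. Apart from drift:

**Planned score ≈ fD − R/2.**

The question concerns D, yet sleep could also alter f or R. If rested people adapt faster, they will score lower even with identical initial disruption. A real retention benefit could vanish, or a spurious group difference appear. The three quantities therefore need separate estimates.

1. Specify two equal windows beforehand: trials 3 to 26, where f should be nearest one, and trials 85 to 108. Trials 1 and 2 lack the context needed for prediction.
2. Take each participant's median correct reaction time per cycle, and draw both groups' curves across the last three blocks.
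3. Estimate D as **the early new-sequence median minus the late median of the preceding trained block**. Where rest or warm-up effects appear, use that trained block's early window. Compare the groups on this initial cost.
4. Estimate adaptation as **the early-to-late drop in the new block minus the corresponding drop in the preceding block**, and compare it separately.
5. Track recovery as each final-block cycle's distance from baseline. To limit contamination by R, exclude the first three of those cycles from any drift correction.
6. Also give the whole-block score. On comparable baselines, its shortfall from D estimates each group's dilution. If both transfer curves are flat, prefer it for precision.

Support for this timing is slim and comes from gaze, so the curves are an essential check. Establish split-half reliability before relating individual costs to sleep duration. Even D may include general slowing after a change, so claims about what participants predicted require recording their predictions.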